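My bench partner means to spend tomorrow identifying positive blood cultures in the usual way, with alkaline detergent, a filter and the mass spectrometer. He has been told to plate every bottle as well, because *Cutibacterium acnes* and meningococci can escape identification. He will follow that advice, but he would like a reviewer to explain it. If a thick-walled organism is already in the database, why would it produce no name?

The cause is unsettled. The buffer may lyse the bacteria, too few cells may reach the spot, or intact *C. acnes* may resist extraction. Wall thickness is no guarantee: Brij 97/CAPS filtration of BacT/ALERT broth identifies most species yet misses *C. acnes* and, in seeded bottles, often meningococci. Colonies of both identify.

Findings vary between labs, so he should compare both routes on a few seeded blood bottles, trusting colonies where only they work. Tomorrow he should plate untreated broth, include anaerobic plates, handle suspected meningococci in a biosafety cabinet, and resolve blanks from colonies.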